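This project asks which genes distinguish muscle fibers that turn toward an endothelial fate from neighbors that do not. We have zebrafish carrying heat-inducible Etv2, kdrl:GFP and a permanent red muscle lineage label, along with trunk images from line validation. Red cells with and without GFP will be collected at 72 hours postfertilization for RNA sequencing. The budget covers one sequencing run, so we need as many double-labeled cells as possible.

The usual way to raise yield is to induce again and again, but here that could remove the population we intend to sequence. Etv2 is normally transient. One shock should leave abundant ectopic GFP, while four at 12-hour spacing should leave almost nothing. The GFP-negative pool could then contain former responders, and the gene list could reflect injury. Sequencing will therefore depend on the following stages.

**Timing.** We will test single 30-minute shocks at 38.5°C across the expected responsive period of 22 to 30 hours. We will measure Etv2 protein, its transcript and GFP onset to establish how long each exposure lasts.

**Schedule selection.** This stage matters most. Siblings will receive one, two or four shocks, 12 hours apart, starting at 24 hours, with imaging at 72. Each arm will have equally heated controls lacking inducible Etv2. We will adopt one shock unless another schedule yields more double-labeled cells without additional harm.

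**Health.** We will record intersomitic vessel fluorescence and cardiac edema. Loss of native signal will be treated as possible toxicity or identity loss. Cell tracking, apoptosis staining and later imaging will distinguish death from delayed differentiation, including in the single-shock arm.

**Expression analysis.** Using only the selected schedule, we will collect both populations from independent clutches and model counts as clutch plus GFP status, controlling the false discovery rate at 5%. Any shortage of cells will be met with more embryos.

**Interpretation.** Only a small minority of reporter-positive fibers are expected to join working vessels. We will describe the genes as associated with reporter activation and assess perfusion separately.

**Limits.** Evidence on repeated shocks is qualitative and covers one spacing with ubiquitous expression, which is why we will check it in our line. Any human cell validation will include several days of continuous ETV2, with and without withdrawal, because those cultures can convert under sustained induction.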